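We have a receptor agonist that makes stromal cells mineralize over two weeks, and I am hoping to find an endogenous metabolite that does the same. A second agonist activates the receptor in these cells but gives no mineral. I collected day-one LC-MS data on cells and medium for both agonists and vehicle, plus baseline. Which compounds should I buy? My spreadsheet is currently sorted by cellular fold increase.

Cellular abundance reflects synthesis plus uptake, minus consumption and export, so a useful secreted metabolite could sit at the bottom of your spreadsheet. Keep significant changes in both directions. Using ANOVA with Tukey's test, favor those where the mineralizing agonist differs from both controls and the second agonist resembles vehicle, whatever their size. Integrate each in the raw medium files by mass and retention time without a threshold. Promote rises there, but do not reject undetectable candidates. A fall may only mean consumption, so test the exact molecules across doses for mineralization and viability.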